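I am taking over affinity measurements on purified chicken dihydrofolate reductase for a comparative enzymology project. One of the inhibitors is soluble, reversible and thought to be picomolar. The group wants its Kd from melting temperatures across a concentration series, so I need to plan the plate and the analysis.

Picomolar binding makes me want to see the curve before fitting it. With carbonic anhydrase IX at pH 7, some sulfonamides stop raising Tm at 1:1, and a fit to all points reads that as weaker binding. Neither the effect nor the workaround is established for my reductase, so I'll have to validate them here.

I'll use 5 µM protein, titrate to 100 µM at fixed solvent, ramp at 1 °C/min, and include a weaker reversible inhibitor. A curve that obeys the model gets the normal fit. Two flattened curves mean troubleshooting. If only the tight inhibitor stalls at 5 µM, I'll take a trial Kd by running the depletion model through that point and the ligand-free Tm alone.

Then I need a pH where the enzyme stays folded but binds weakly enough for the full curve to fit, with its own baseline. I'll multiply each Kd by the fractions of ligand and protein in their binding protonation states, using this system's pKa values. With agreement to about twofold, I'll accept the number. Without it, or without a suitable pH, I'll switch to a competition assay.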